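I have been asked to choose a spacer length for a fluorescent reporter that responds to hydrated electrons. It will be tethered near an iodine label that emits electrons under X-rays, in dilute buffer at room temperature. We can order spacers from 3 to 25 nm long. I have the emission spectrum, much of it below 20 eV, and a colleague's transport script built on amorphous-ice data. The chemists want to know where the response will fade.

A quick run would put the fade too far out, and I would recommend overly long spacers. With ice elastic values, simulated electrons change direction too seldom for liquid water. Diffusive spread goes roughly as the inverse square root of the momentum-transfer cross section, so a tenfold shortfall would stretch the cloud about threefold. I can't simply shrink the answer or boost the table, because the error depends on energy.

My main job is therefore to rebuild elastic scattering under 100 eV. I will take mean free paths derived for the liquid, convert them by σ = 1/(nλ) using n = 33.4 nm⁻³, and choose deflections from the same dataset's cumulative (dσ/dΩ)sin θ, with random azimuths.

Support for this differs from lab to lab. Before ordering, I'll see whether the script reproduces both photoinjection distances below 2.5 eV and an RMS radiolysis separation near 7–8 nm for 8–14 eV electrons. Any lingering excess around 5–15 eV sends me to transient anion capture. Since that mechanism is unproven, I'll give the chemists estimates with it on and off.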